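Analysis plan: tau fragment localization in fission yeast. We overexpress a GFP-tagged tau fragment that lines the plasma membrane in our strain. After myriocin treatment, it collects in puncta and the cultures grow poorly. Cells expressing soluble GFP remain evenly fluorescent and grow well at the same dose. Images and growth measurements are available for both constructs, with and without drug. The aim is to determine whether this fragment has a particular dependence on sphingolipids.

A quick reading would credit tau with something an inert protein might also do. In budding yeast, disrupting sphingolipid synthesis makes harmless membrane-anchored GFP punctate and sometimes toxic, while sparing soluble GFP. We will check this in fission yeast by treating plasma membrane-anchored GFP identically, at comparable abundance, after confirming its location and harmlessness without drug. We will compare puncta frequencies and, separately, each construct's treated growth divided by untreated growth. Similar responses will be reported as general mishandling of membrane-targeted proteins. Only an excess over anchored GFP will count as possibly tau-specific.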